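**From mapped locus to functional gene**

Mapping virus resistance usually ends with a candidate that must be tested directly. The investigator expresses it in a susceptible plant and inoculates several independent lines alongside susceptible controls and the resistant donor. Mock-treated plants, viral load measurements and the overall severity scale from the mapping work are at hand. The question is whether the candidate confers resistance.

Score every prominent symptom separately, blind and against mocks, on several dates. An isolated gene may suppress one symptom and reduce virus tenfold or more while another symptom persists and dominates an overall score. Compare each score with susceptible controls, without demanding the donor's health, and calculate control load divided by line load. Reproducibly lower load and at least one reduced symptom in independent lines indicate resistance, with remaining symptoms reported as incomplete protection. Because the evidence for this pattern is limited, determine from your own plants which symptom tracks load.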